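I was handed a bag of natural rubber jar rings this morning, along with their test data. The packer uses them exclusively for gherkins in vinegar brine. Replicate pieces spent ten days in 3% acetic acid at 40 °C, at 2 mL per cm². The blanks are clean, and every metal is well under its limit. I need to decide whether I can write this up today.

Vinegar brine is the only liquid these rings will meet, and it is acidic and aqueous. If they were also going on jars of dairy or alcoholic foods, I would need a 50% ethanol test, since that can draw much more lead or nickel from some elastomers than acid does. Here the acid already represents the food, so I have no reason to order another extraction. I will tabulate each metal against its limit and issue the pass today, worded for acidic, aqueous foods.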